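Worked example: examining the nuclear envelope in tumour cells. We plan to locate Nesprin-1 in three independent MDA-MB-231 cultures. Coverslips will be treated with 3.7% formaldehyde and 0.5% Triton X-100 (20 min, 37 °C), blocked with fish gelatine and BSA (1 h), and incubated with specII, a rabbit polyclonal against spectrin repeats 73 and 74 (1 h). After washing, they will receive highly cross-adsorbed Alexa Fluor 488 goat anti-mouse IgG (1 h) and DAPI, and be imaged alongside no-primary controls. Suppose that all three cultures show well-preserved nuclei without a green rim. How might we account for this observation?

A green rim requires the primary antibody to bind Nesprin-1 and the secondary to bind that primary. Fixation could mask the epitope, but formaldehyde with Triton normally gives access to the nuclear envelope, and a polyclonal usually recognises several sites. The second link, however, is broken: specII is a rabbit antibody, whereas the secondary recognises mouse IgG and is cross-adsorbed to minimise binding to other species. Even perfectly bound specII would be invisible, and all three cultures would resemble their no-primary controls.

The missing rim is explained by the mismatched secondary and says nothing about whether Nesprin-1 is present. We should repeat the staining with anti-rabbit IgG, alongside cells known to express Nesprin-1.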